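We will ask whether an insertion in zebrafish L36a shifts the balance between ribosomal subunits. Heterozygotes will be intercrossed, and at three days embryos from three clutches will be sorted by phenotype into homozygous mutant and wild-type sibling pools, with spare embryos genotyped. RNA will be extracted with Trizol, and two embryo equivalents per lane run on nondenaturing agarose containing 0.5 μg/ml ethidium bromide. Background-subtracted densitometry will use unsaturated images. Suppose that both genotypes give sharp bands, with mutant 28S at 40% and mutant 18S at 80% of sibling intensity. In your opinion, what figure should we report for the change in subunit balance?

A three-day embryo yields very roughly 0.5 μg of total RNA, so a sibling lane should hold about 500 ng of 28S and 250 ng of 18S. The mutant bands would then hold about 200 ng each, well above a detection limit of roughly 10 to 20 ng.

Loading per embryo means that fewer cells or poorer recovery could weaken the mutant bands. However, both would fall by the same factor, which cancels in the ratio. Degradation could preferentially remove the longer 28S, but halving it relative to 18S should produce obvious smearing, and the bands are sharp.

Ethidium could also become limiting, even with unsaturated images. Each band sweeps through a few tenths of a millilitre of gel, meeting roughly 100 to 300 ng of dye, with more migrating towards it, while the strongest band can bind perhaps 100 ng. Severe depletion is therefore unlikely, and a modest shortfall would dim sibling 28S most, slightly understating the change. Differences in staining between the two folded RNAs cancel when genotypes are compared.

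The figure to report is 0.40/0.80 = 0.50, an approximately 50% reduction in the 28S:18S ratio relative to siblings, calculated for each clutch to show its spread. This indicates a selective deficit of large subunits, as measured by their rRNA, and fits L36a being a 60S protein. The separate 60% and 20% decreases are per-embryo values and should not be presented as losses per cell.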